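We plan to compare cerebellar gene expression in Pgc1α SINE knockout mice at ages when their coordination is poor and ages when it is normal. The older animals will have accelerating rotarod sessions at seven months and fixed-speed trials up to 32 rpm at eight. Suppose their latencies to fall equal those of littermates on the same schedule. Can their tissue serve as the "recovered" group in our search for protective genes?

The gene list depends on the recovery label, which depends on latencies from a particular task and training history. Rotarod-experienced knockouts of this line equal similarly practised controls at every fixed speed, yet are impaired on an unfamiliar reversing rod. Equal latencies therefore cannot establish recovery, and you could end up comparing two impaired groups.

Before collecting tissue, run two trials at 10 rpm, reversing direction about every 15 seconds, for up to 5 minutes each. Report the fixed-speed result with the earlier sessions. If the knockouts fall sooner under reversal, classify their tissue as coming from impaired mice.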